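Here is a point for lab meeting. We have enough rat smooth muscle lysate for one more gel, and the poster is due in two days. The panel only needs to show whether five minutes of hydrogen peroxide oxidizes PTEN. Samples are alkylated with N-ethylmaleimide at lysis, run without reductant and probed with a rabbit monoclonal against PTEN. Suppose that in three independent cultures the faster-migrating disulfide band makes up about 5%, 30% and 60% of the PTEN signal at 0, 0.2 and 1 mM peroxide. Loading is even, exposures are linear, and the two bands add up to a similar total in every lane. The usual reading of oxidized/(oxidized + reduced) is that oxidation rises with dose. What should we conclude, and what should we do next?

Going from 5% to 30% to 60% in three independent cultures is a large effect, so I am looking for something that could manufacture that trend.

The antibody is my first suspect. A monoclonal sees one epitope, and either the disulfide or the N-ethylmaleimide attached to free cysteines could change how well it binds. The two forms might also transfer differently. But if one were detected much better, moving over half the signal between bands would noticeably change their sum. The total stays similar with even loading and linear exposures, which argues against a large bias. It also argues against much PTEN disappearing into aggregates or mixed disulfides elsewhere on the gel.

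Could the oxidation have happened in the tube? Lysis exposes proteins to air and any leftover peroxide, but N-ethylmaleimide is there to cap free thiols, and it generally reacts with them far faster than peroxide does at these concentrations. The untreated lanes, at about 5%, show that handling alone contributes little. Could the alkylator create the mobility difference itself? Every sample received it, so a difference that follows dose would still reflect how many thiols were free beforehand.

I also wonder about a cleavage product, which would run faster too. However, I know that PTEN characteristically forms an internal disulfide between its catalytic cysteine and a nearby partner, giving just this faster band without reductant. Extensive cleavage to a similar size within five minutes is a strained alternative. A reducing gel would almost certainly confirm the established assignment, and I don't see it changing the panel.

Some PTEN could be oxidized to forms that don't shift, so the ratio measures the disulfide form specifically. That would make it an underestimate of total oxidation, which leaves the answer to our question intact.

At lab meeting I will say, with high confidence, that five minutes of peroxide oxidizes PTEN in these cells and that the effect rises with dose. We should make the panel from the existing blot and the three cultures' values, and leave the remaining lysate in the freezer.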